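An immunologist would naturally assume that a chaperone mutant unable to bind its folded partner makes a safe negative control. However, the TN6 mutant of TAPBPR, when abundant, still helps MHC-I immune proteins reach the cell surface, probably by acting before they finish folding. Inactivity has to be demonstrated in the assay at hand, and we ask imaging users to bear this in mind.

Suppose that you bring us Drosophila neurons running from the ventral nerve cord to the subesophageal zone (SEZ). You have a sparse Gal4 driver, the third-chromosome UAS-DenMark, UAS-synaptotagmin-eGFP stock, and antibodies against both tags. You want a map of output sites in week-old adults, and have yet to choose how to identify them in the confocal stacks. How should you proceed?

What you are taking on trust, as the immunologist does with TN6, is the reporter's inactivity without Gal4. Any green it produces unprompted would add false terminals to your map. The biology differs, but this stock can label the SEZ aberrantly with unrelated drivers, probably through Gal4-independent expression. The amount is not established. Excluding the region won't do, because ascending neurons can have real terminals there.

Before booking, cross your reporter stock to flies without Gal4. Stain those progeny with your samples and image them at identical settings. Omitting the primary antibody cannot replace this control. Map your neurons separately with a membrane marker, preferably in single-cell clones. We will then help you set a threshold from the variation among control brains, and score only puncta that clearly exceed it and follow the branches in single optical sections.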